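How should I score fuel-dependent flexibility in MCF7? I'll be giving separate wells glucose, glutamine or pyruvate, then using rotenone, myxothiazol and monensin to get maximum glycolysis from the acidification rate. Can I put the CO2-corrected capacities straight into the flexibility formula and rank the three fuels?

Compare your sugar-free wells with cell-free blanks after monensin first. On glutamine or pyruvate, MCF7 can show roughly a sixth of the glucose capacity despite that correction. This produces about 30% flexibility, although neither fuel feeds glycolysis.

If yours clearly exceed blanks, report that floor and calculate capacities and flexibility with and without it. Treat the subtraction as a what-if, since it could remove real glycolysis. If your conclusion shifts, measure lactate and protons over the same post-drug interval in glucose and sugar-free wells, and exclude acid clearly unmatched by lactate.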